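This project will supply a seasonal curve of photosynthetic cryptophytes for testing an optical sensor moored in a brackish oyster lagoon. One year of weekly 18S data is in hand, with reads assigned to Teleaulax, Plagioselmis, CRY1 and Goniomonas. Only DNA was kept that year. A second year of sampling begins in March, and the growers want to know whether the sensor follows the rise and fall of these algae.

Cryptophyte reads come from cells with and without chloroplasts, and are named by sequence resemblance. Colorless cells can apparently receive photosynthetic genus names, so excluding CRY1 and Goniomonas could leave peaks that a working sensor would rightly miss. The evidence is sparse and comes from fresh water, so our counts will test its relevance here.

The reference curve will be the concentration of plastid-bearing cells. Alongside every new DNA sample, we will fix water with Lugol, formaldehyde and thiosulfate, collect it on a 0.8 µm filter within 24 hours and freeze it. We will perform amplified fluorescent hybridization (CARD-FISH) with the CryptoB probe, counterstain with DAPI and score each positive cell for chloroplast autofluorescence. Controls will verify probe specificity and retained fluorescence in known phototrophs.

Concentration will equal plastid-bearing positives divided by all stained eukaryotes, multiplied by eukaryotes per milliliter. Sensor peaks will be judged against this series.

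First-year reads will be labeled as plastidic and aplastidic cryptophytes combined. We will not rescale them, because the pigmented fraction can change between dates.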